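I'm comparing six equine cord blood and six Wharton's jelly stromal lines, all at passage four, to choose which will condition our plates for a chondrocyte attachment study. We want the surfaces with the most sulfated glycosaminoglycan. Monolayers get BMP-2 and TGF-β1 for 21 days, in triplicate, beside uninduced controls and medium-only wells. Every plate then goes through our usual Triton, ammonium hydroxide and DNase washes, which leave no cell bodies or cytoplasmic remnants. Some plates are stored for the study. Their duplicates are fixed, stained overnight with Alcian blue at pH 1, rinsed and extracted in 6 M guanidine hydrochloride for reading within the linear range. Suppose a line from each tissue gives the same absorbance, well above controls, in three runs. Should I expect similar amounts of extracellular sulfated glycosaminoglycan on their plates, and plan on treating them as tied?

Equal absorbance means that about the same amount of dye was bound, so the comparison depends on what was there to bind it. In an intact monolayer, glycosaminoglycan inside cells or on their surfaces could make a crowded culture look like a good matrix producer. Your plates are stained after washes that leave no cell bodies or cytoplasmic remnants, which removes that source. The washes may also strip more matrix from one line than the other, but the stored plates get the same treatment, so you are measuring what remains for the chondrocytes.

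Could something else in the matrix take up the dye? Wharton's jelly cells can make abundant hyaluronan, but it has no sulfate, and at pH 1 its carboxyl groups are almost entirely uncharged. DNA is another polyanion, though the DNase step makes it an unlikely contributor of any size. Dye held by the plastic or by adsorbed medium components would appear in the medium-only wells, and your signal is well above those.

A false tie could also arise if the assay had reached a ceiling. You are reading within the linear range, however, and overnight staining gives the dye time to penetrate a thin, decellularised layer. Extraction pools the whole well, so patchy deposition cannot mislead you as a chosen microscope field might. Agreement across three runs in triplicate makes a chance match between very different lines unlikely.

Alcian blue does respond to charge, so the two matrices could differ somewhat in chain type or sulfation while binding equal dye. They might also support attachment differently through their proteins. Neither possibility undermines a selection based on overall sulfated glycosaminoglycan, and attachment is what your study will go on to test. Normalising to cell number would be unhelpful, because you want the amount per surface.

Yes, I would expect similar amounts on those plates, with good confidence to within your variation between runs. Treat the two lines as tied and go ahead, choosing on cell supply or ease of growth if you need only one.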